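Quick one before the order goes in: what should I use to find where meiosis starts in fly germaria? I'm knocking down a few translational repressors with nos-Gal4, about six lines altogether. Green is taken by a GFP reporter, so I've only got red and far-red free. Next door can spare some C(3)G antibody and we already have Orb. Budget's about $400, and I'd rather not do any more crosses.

Use the C(3)G in red and Orb in far-red, and spend the money on secondaries. C(3)G threads first appear in region 2A and mark synapsis, while Orb shows whether the cysts are differentiating.

1. Check the C(3)G host before ordering, because the usual Orb antibodies are mouse. If it's rabbit or guinea pig, buy a highly cross-adsorbed Alexa 568 secondary against that species and an Alexa 647 anti-mouse. Small vials should fit your budget.
2. If both are mouse, use subclass-specific secondaries if the subclasses differ. Otherwise, stain separate samples.
3. Fatten females on yeast for two days, fix ovaries in 4% formaldehyde for 20 minutes, and incubate overnight at 4°C. Start with Orb supernatant at 1:30 and C(3)G at your neighbours' dilution, or 1:500. Add DAPI if you can image it.
4. Score the first cyst with threads in about 20 germaria per line, alongside an age-matched nos-Gal4 control. Don't count small C(3)G dots, which occur at centromeres in mitotic cysts.

If there's money left, get anti-Hts (1B1) from DSHB, which is also mouse, and swap it for Orb in lines lacking threads. Round spectrosomes versus branched fusomes will separate stem-like cells from stalled cysts. Should a germarium look empty, stain for Vasa, since these knockdowns can eliminate the germ line.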